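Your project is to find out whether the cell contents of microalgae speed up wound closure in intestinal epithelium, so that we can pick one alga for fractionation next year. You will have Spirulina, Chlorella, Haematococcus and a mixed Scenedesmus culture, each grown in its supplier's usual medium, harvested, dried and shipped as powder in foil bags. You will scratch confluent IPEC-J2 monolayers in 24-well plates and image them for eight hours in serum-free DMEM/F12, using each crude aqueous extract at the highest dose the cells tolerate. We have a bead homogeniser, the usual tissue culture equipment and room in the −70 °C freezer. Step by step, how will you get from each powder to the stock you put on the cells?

Start with what is in each bag. It holds algal cells, along with whatever growth medium dried onto them, and nothing says the suppliers rinsed their harvests. Spirulina usually grows in concentrated alkaline bicarbonate, while the other three grow in much more dilute media, each with its own nutrients and trace metals.

Now think about the scratch. Over eight hours without serum, the gap closes mostly by spreading and crawling, which respond to pH, osmolarity and metal ions as well as to algal molecules. Water will extract dried medium very efficiently. That might matter little at low doses, but you are dosing to the limit of tolerance. Residue could set that limit or alter closure, and you could end up choosing a supplier's recipe.

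Other worries are smaller. Proliferation contributes little in eight hours, and pigments should not hide a wound edge in phase contrast. The green algae have tough walls, but thorough bead beating should open them. Filtration will remove live bacteria.

So the medium should come off while it can still be separated from the contents. Dialysing the extract would discard small metabolites you may want. Rinsing before breakage is better, although dried cells leak, especially Spirulina, so the rinse must be quick and you should keep it.

Suspend 500 mg of each powder in 10 mL of ice-cold sterile water, spin immediately for five minutes at about 4,000 g, and repeat once, saving the pooled rinses. Resuspend each pellet to 5 mL in cold water. Beat with 0.5 mm beads for ten bursts of thirty seconds, cooling on ice between them. Spin cold at about 15,000 g for fifteen minutes, pass the supernatant through a low-binding 0.22 μm filter, and freeze single-use aliquots at −70 °C. Label these as 100 mg of starting powder per mL, and dilute into DMEM/F12 for dosing. As your one check, run the filtered rinse alongside each extract at the same powder equivalent, to see whether you removed anything active. I am fairly confident this gives a fairer comparison, though less sure how much Spirulina will lose.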